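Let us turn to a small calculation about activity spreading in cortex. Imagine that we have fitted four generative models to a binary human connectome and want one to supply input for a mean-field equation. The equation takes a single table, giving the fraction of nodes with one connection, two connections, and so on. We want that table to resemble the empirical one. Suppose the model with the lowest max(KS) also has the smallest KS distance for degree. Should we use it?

We should. You will remember that max(KS) causes trouble when people read it as evidence about anatomy, since a model can match distributions while putting hubs and long connections in the wrong places. But look at what our equation takes in. It sees only how common each degree is. Move every hub to a different region and you get the same table, and hence the same answer. The KS distance for degree compares exactly the thing we need. So we choose the winning model, tabulate its degrees and solve the equation.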